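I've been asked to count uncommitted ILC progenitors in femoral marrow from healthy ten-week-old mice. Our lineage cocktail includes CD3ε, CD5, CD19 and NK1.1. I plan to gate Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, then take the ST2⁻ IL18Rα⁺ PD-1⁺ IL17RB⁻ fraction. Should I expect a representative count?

The obvious worry is that PD-1⁺ T cells will inflate it, but CD3ε and CD5 in the cocktail remove them.

That leaves a compulsory marker applied early. Such requirements undercount whenever some true targets lack the property, as when a minimum length hides the shortest stretches of DNA carried along by mobile elements. The α4β7 gate does this to late ILC2-committed precursors, which keep IL18Rα but turn α4β7 down as IL17RB appears. Those ST2⁻ PD-1⁻ IL17RB⁺ cells must be collected without it.

My targets, however, come before that decline. Uncommitted progenitors are α4β7-high, so the gate asks for something they have. I expect a small but representative population, and I'll run the plan with the α4β7 gate in place.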